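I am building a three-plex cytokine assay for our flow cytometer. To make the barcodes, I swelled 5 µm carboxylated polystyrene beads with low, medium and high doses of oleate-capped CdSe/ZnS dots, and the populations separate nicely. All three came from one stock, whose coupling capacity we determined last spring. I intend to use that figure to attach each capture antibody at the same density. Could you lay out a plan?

Measure the capacity of each finished barcode first, because the stock's figure probably no longer applies. Oleate-capped dots collect at the bead surface despite being hydrophobic, and they seem to block its carboxyls. After swelling, only about a third of the capacity may remain. That estimate rests on one bead system, and your three doses may each behave differently. Titration cannot settle this, since oleate apparently adds groups that protons reach but amines cannot.

Run the barcodes and the original stock together, in replicate.

1. Activate about 5 mg of each for an hour with excess EDC/sulfo-NHS in MES at pH 5. Include tubes without EDC to reveal adsorption, and beads swollen without dots to reveal solvent effects.
2. Move the beads into phosphate at pH 8 and react them overnight with N-APPA, an amine carrying a pyridyl disulfide. Check that a larger dose gives no more signal.
3. Wash out the free reporter, then treat with about 4 mM TCEP for 45 minutes to release 2-thiopyridone.
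4. Pellet the beads, wash them twice and pool these supernatants. Read the pool at 343 nm, free of bead scattering and dot absorbance.
5. Calculate capacity in nmol/mg as 10⁶AV/(8,000 × l × m), where A is blank-corrected absorbance, V is pooled volume in mL, l is path length in cm and m is bead mass in mg.

Each result is an upper limit, because an antibody is much bulkier than the reporter. Run a separate antibody dilution series on each barcode to choose its input. If the brightest population has too little capacity for your assay, try a lower dot dose and measure it again.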